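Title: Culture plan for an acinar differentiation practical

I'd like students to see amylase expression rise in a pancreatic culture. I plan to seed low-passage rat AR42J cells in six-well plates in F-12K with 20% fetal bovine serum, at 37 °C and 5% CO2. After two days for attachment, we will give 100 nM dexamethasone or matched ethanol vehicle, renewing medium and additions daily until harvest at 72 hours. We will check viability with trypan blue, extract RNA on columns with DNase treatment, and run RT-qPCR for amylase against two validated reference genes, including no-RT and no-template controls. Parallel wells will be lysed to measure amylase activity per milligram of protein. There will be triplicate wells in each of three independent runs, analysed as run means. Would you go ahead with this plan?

The first thing to consider is whether these cells can show a clear response in the time available. AR42J cells already make some amylase, and glucocorticoids push them towards a more acinar state, with more amylase transcript and secretory granules. Dexamethasone at 100 nM should occupy most of the receptor, and 72 hours allows both message and protein to accumulate. The cells attach slowly and grow in clumps, but your medium and two-day settling period suit them.

The 20% serum could contribute glucocorticoids and raise the baseline. However, that contribution should be weak beside your dose, and both groups receive it. Serum can also carry amylase activity, but the ordinary rinse before lysis removes nearly all of it, and it cannot affect the rat transcript measurement.

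Dexamethasone also slows proliferation, so treated wells may contain fewer cells. That would distort activity per well, but you are expressing it per milligram of protein, and trypan blue will help distinguish slower growth from toxicity. Differentiation could shift a housekeeping transcript, which your two validated reference genes address. Genomic DNA is covered by the DNase step and no-RT controls.

Finally, some amylase will be secreted and discarded at each medium change, so the lysate measures stored enzyme rather than total production. This would matter if you wanted a synthesis rate, but you are adding no secretagogue, and greater storage is part of the phenotype you want students to see. The RNA and activity results may rise by different amounts without contradicting each other.

I would go ahead as planned. The risk of a misleading result looks low, and I am fairly confident that students will see amylase rise in both assays, although the size of the increase may vary between runs.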